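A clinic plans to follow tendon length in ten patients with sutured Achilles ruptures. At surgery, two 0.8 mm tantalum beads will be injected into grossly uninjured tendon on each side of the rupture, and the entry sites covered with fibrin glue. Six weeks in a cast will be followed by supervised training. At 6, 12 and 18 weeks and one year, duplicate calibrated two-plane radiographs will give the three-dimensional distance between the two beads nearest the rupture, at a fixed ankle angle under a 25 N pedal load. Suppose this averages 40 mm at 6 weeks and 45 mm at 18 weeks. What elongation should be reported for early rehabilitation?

Let's draw the tendon with the rupture in the middle and two beads on each side. The inner pair moves from 40 to 45 mm apart, and we need to know whether anything besides tendon lengthening could supply those 5 mm.

Could the beads travel through the tissue? To explain the result, one would have to move about six bead diameters, or each about three, consistently away from the rupture across patients. These beads are inert, lodged in dense, grossly intact collagen, and their entry sites are sealed. Our baseline also comes after six weeks, by which time the needle tracks should have healed and fibrous tissue should surround them. An occasional bead might come loose, particularly if placed superficially, but a shared outward drift of several millimetres is unlikely. We also have a check in the existing images: the spacing between the two beads on the same side should stay nearly constant, so a wandering bead should stand out.

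Could the measuring conditions do it? Calibrated two-plane radiography is precise to roughly a few tenths of a millimetre, and the duplicates will show the actual figure. Ankle angle and pedal load are fixed, and the load is light enough to do little more than remove slack. The healing tissue should also stiffen with time, which would slightly reduce its stretch under that load and so could not explain an increase.

We should therefore report a mean elongation of 5 mm between weeks 6 and 18, or 12.5% of the six-week bead distance, with a confidence interval from the patients' paired changes. The millimetre value is the main result, because the percentage depends on bead placement. It describes lengthening of the segment spanning the repair during early rehabilitation, and excludes whatever occurred in the cast.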